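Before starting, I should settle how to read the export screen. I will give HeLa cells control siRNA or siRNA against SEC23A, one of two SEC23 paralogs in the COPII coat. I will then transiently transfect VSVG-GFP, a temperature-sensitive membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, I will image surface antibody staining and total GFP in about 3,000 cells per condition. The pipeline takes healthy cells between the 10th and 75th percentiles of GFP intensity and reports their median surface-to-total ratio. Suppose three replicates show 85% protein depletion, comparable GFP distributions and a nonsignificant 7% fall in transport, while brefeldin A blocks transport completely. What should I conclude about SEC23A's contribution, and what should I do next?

The 7% fall could reflect a small requirement, or an assay that places little demand on SEC23A. Failed knockdown is an unlikely explanation given 85% protein depletion, although the remainder and SEC23B could still supply considerable coat. Unequal reporter expression is excluded by the comparable GFP distributions. Brefeldin A shows that surface staining depends on secretion, but it collapses the Golgi and says little about sensitivity to a partial loss of ER export capacity.

The reporter itself needs closer thought. VSVG-GFP is a cargo that occupies COPII, and the 40°C hold builds a stockpile that is released all at once. Transient transfection makes that stockpile vary enormously between cells, so GFP intensity is also a measure of the load on the coat. A depleted cell might clear a small load normally and fall behind with a large one. The pipeline discards the brightest quarter, exactly where that failure would appear, and the median further favours modest loads. Matching GFP distributions do not help, because both conditions lose the same informative cells.

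The single time point could also conceal a delay if controls have reached a plateau by an hour. That remains possible, but it needs new cultures to test, whereas the load explanation can be examined in the images already collected.

The supported conclusion is therefore only that no defect was detected after an hour at low to moderate cargo levels. SEC23A should not be called dispensable, and compensation by SEC23B has not been shown.

The next step is to remove the upper intensity gate, retain healthy cells with unsaturated pixels, and plot transport against total GFP in identical absolute intensity bins for both treatments. Differences should be calculated within each replicate. Comparing within bins matters because bright control cells may also show lower ratios through limited export or antibody saturation. A gap that widens with load would indicate that SEC23A supplies export capacity, while overlapping curves would strengthen the negative result. A hidden defect is plausible rather than certain, and this reanalysis should precede any further knockdown.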